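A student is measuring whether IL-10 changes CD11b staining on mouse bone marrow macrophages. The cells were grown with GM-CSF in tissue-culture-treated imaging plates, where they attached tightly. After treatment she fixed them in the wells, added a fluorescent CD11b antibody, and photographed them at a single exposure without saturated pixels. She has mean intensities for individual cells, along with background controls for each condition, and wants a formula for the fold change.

Each intensity is I = B + kfN, where B is background, k is signal per binding site, N is site density, and f is the fraction surviving detachment. Warm Accutase can reduce f for CD11b, which is why flow samples get a short room-temperature digestion and scraping. These cells were fixed where they grew, so there was no detachment and f = 1. With common staining and imaging, k cancels, giving the usual fold change: (I − B) for IL-10 divided by (I − B) for control. She should calculate this for each independent culture.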